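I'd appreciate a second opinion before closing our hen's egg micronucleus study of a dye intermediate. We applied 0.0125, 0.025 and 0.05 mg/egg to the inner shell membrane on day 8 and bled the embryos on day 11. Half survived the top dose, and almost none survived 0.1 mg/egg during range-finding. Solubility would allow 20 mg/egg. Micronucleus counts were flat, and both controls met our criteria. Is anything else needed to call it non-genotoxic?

Yes, you need a day-9 retest. With lethality this far under 1 mg/egg, your embryos may have died before reaching a dose that produces micronuclei. Waiting a day can permit about two- to tenfold more, although that rests on few compounds and the reason is unknown.

1. Find the new limit using a single day-9 application, going beyond 0.5 mg/egg and requiring at least 40% viability. This matters most, because repeating your present doses throws away any added tolerance.
2. Run at least three doses up to that limit with both controls, allowing up to 18 eggs at toxic doses. Avoid splitting treatment across days 8 to 10, which has no proven detection benefit.
3. On day 11, score 1,000 erythrocytes from each of six viable eggs per group.
4. Convert each count x to √x + √(x+1), average, and recheck your control criteria.
5. Flag means above the historical solvent mean plus four standard deviations, or a one-sided umbrella Williams test with P < 0.05.

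Call a flagged increase positive if it exceeds the historical range and is dose-dependent or reproducible.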